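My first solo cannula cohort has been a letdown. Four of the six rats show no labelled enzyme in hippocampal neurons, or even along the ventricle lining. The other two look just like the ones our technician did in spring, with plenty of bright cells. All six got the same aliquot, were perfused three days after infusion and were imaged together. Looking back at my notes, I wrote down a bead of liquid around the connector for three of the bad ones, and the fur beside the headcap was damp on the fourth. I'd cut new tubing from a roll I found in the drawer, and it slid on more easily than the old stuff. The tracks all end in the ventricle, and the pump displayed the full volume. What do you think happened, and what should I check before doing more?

The new tubing almost certainly leaked at the connector, so those four rats got little or no enzyme. Its easy fit suggests a larger bore, and you recorded escaped liquid for every failure. The pump display only reflects plunger travel. Your two good rats show that the enzyme and processing worked, and your placement was right in all six.

Before the next cohort, I'd do the following:

1. Get the technician's original tubing, or order the size specified for your injector. It should grip firmly at both ends. Cut it square and replace stretched ends.

2. Compare old and new tubing on the bench, running dye through the full assembly at your usual rate with tissue under each joint. Briefly block the tip with silicone, since a loose joint may leak only under back pressure.

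3. Measure delivery into a preweighed tube, capping it promptly. Each microlitre of water weighs 1 mg, so pool several doses if needed and aim for within 10%.

4. If the correct tubing also leaks or delivers short, flush or replace the injector, because a partial clog can force joints open. Check that it seats fully and projects the right distance in a spare guide.

5. On the day, prime out all air and see a drop at the tip before inserting. Watch the joints throughout, leave the injector in for two to five minutes afterwards, and confirm flow again on removal. A moving marker bubble won't rule out a leak downstream.

Then run one or two rats, ideally with the technician watching your connections, before committing the rest. Use the ventricle lining as your delivery check. If the joints stay dry but fluid wells up around the guide, reseat the injector and slow the infusion.

Record these four as delivery failures, and make visible leakage an exclusion criterion from now on. Label that roll too, so it doesn't catch anyone else.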